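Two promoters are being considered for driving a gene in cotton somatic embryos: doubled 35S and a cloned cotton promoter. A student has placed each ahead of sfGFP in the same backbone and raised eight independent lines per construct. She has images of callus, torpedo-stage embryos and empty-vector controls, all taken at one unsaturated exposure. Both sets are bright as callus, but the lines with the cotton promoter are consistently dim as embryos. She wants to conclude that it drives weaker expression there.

Write the measured brightness at stage s approximately as

F(s) = B(s) + k × T(s) × P(s) × V(s).

Here B is background, k reflects the camera settings, T describes light passing through the tissue, P is promoter-driven expression, and V is the fluorescence that the variant yields per unit of expression.

Subtracting the empty-vector reading removes B. Dividing one construct by the other at the same stage cancels k and T, leaving

R(s) = [P₁(s)/P₂(s)] × [V₁(s)/V₂(s)].

The second factor causes trouble when constructs encode different proteins. G3GFP resembles sfGFP in cotton callus but becomes pale in embryos, so R can fall even with identical promoters. Equal callus brightness would not justify cancelling V in that case.

Both of this student's constructs encode sfGFP, which stays bright after differentiation. Therefore V₁ = V₂, and R(s) reduces to P₁(s)/P₂(s).

She can use the ordinary analysis: average the corrected readings within each line, then compare constructs with lines as replicates to allow for insertion effects. Her conclusion that the cotton promoter drives weaker expression in these embryos stands.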